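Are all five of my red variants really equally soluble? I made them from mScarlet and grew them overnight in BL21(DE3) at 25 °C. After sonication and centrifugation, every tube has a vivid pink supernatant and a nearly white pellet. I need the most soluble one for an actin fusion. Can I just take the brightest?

**Best answer:** Their solubility is still undetermined. Aggregated fluorescent protein can be bright, and sonication can scatter it into the supernatant, hiding differences.

Rock fresh pellets in the mild detergent reagent B-PER (4 mL per wet gram) for 15 minutes at room temperature, with no sonication. Spin above 20,000 × g for 10 minutes. Rank by blank-corrected fluorescence, supernatant/(supernatant + pellet), using equal volumes. Include mEGFP to confirm lysis.

This is practical experience, and not every lab sees the effect, so try both lysis methods on a few split cultures.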